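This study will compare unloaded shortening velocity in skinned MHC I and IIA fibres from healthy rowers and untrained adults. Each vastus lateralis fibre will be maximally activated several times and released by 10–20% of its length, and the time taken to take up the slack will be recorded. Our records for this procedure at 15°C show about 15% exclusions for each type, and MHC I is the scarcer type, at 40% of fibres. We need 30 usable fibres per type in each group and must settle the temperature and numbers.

Run the measurements at the customary 15°C and test 89 fibres per group, using our existing exclusion rate.

Cooling or heavy oversampling can be needless when fibres are held almost isometric. With glutaraldehyde-fixed ends, a first activation at 15°C and oscillations of about 0.05% of length, both human fibre types tolerate roughly three minutes of activation at 37°C, with losses near 5%. Applying the fragile reputation of fast fibres to that gentle protocol greatly overstates attrition.

Our releases, however, are 10–20% of fibre length, hundreds of times larger, and each involves rapid shortening followed by re-extension. The low loss rate at 37°C cannot be assumed under those conditions. Our own records describe exactly the procedure we will use, and a group comparison at a common cool temperature answers our question.

The work will proceed as follows.

1. Mount each fibre in relaxing solution, set sarcomere length, and record its length and cross-sectional area.
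2. Activate at 15°C until tension plateaus, release the fibre, and measure the delay before tension reappears.
3. Relax and re-extend the fibre, check its striations, and repeat with the other release distances.
4. Regress release distance on delay. Divide the slope by fibre length to obtain velocity in lengths per second.
5. Apply our established criteria for tension loss and fit quality, then identify each fibre by gel electrophoresis.
6. Compare groups within each fibre type using a mixed model with participant as a random effect.

The number to test is the target divided by the retained fraction and the scarcer type's share. This gives 30/(0.85 × 0.40), which rounds up to 89. We will update both fractions as the gels accumulate, report exclusions by group and type, and state that the velocities and conclusions apply at 15°C.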